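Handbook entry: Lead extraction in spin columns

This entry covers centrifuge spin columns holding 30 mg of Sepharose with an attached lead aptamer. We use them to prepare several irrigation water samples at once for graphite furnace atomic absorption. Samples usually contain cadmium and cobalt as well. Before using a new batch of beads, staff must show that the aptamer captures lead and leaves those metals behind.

1. Condition and load in 5 mM MgCl₂ alone, pH 6.0, at 4 °C. Dilute buffers let DNA sorbents retain divalent metals indiscriminately, and magnesium curbs this.
2. Spin through 5 mL of the same cold solution in portions, because brief washing discriminates poorly.
3. Process poly-T beads alongside, because recovery alone cannot demonstrate recognition.
4. Measure all three metals in each fraction. Look for eluates with little cadmium or cobalt, and roughly 80% lead recovery against 10% on poly-T. Spinning may alter these figures, so wash longer if controls run high.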